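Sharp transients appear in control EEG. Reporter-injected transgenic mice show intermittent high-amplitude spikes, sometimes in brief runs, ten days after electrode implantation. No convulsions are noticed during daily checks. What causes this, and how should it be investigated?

My best bet is irritation from the electrodes or injection, which is common at ten days. Daily checks miss most seizures, though, so don't assume it is harmless. In order of likelihood:

1. Surgical injury or infection usually produces spikes largest at one electrode. Injury spikes often fade, so allow two to three weeks of recovery and use shallower screws or finer wires.
2. Artifact coincides with grooming, chewing or cable movement and usually lacks an aftergoing slow wave. Check the ground, reference and headcap.
3. The line itself may be excitable. Bilateral 6 to 8 Hz runs with behavioral arrest suggest spike-wave discharges, which may call for another background or line. If yours is a Vgat knock-in, record a full baseline week after recovery, since these mice can seize after surgery, possibly because the insertion weakens inhibition.
4. Reporter virus toxicity tends to grow as expression rises. Try a five- to tenfold lower dose.

Start with 48 to 72 hours of synchronized video-EEG, sampled at 500 Hz or more. Inspect raw traces and note sleep state, since normal hippocampal sharp waves and spindles can fool detectors. Count spikes per hour blind, flag evolving runs over ten seconds, and repeat at weeks three and four.

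If spikes persist, compare uninjected transgenics with injected and uninjected wild-type littermates, about four each, all implanted, then stain for GFAP and Iba1. Sparse, stable spikes can serve as each animal's baseline, but true seizures need explaining before you proceed.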